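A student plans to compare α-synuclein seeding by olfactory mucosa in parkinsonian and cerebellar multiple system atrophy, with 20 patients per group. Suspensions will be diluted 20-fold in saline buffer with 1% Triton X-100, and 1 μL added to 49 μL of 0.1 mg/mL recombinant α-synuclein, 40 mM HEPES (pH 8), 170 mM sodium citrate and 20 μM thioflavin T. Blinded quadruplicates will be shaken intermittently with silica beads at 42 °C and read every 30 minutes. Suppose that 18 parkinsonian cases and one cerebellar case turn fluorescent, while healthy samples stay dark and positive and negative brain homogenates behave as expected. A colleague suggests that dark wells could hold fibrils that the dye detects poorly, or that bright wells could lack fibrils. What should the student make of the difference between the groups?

Thioflavin T reports dye binding, so the question is whether a reporting error could produce a split of 18 out of 20 against one out of 20.

Bright wells without fibrils would require something in the tissue to mimic amyloid. The suspension is diluted 1,000-fold overall, and fluorescent material carried in with it should be visible from the first readings, whereas seeding gives a lag followed by a rise. The artefact would also have to favour parkinsonian patients while sparing healthy and cerebellar samples. That is very unlikely.

Dark wells containing fibrils deserve more thought, because α-synuclein conformations differ in brightness, and those amplified from multiple system atrophy can be relatively dim. However, dim fibrils usually still rise above baseline. To erase this difference, about 17 cerebellar samples would have to convert the substrate into a form indistinguishable from healthy controls, despite 20 μM dye against roughly 7 μM protein. The positive brain control does not exclude this, since its conformation may differ, but the same reaction readily detects seeds from the other subtype of the disease. Near-total invisibility is therefore less likely than little or no amplification. Inspecting the raw curves for small rises, and pelleting a few dark reactions to see whether the protein remains soluble, would check this cheaply.

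The student should read the result as a real difference in seeding activity under these conditions, with 90% of parkinsonian and 5% of cerebellar samples positive. Dye failure is unlikely to explain it. The cerebellar mucosa may contain fewer seeds, or seeds that propagate poorly in this buffer, and the assay cannot distinguish those explanations or show that these patients lack α-synuclein pathology.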